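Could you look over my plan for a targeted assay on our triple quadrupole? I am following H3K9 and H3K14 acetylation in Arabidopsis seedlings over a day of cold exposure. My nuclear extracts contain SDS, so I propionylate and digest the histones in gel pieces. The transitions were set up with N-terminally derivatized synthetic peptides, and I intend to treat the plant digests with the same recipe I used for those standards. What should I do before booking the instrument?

Strengthen the labeling first. Gel-extracted peptides react incompletely with 1% phenyl isocyanate in an hour, whichever instrument follows, and your transitions will miss the unreacted portion. Make a fresh 5% (v/v) stock in acetonitrile in the fume hood. Pipette 3 µl into each 10 µl of digest, buffered at pH 8.5, and give it 90 minutes at 37 °C. Make both changes, because prolonging the weak reaction may be insufficient. This is a starting point with limited evidence behind it, so monitor transitions for a few unlabeled peptides in a practice gel digest.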